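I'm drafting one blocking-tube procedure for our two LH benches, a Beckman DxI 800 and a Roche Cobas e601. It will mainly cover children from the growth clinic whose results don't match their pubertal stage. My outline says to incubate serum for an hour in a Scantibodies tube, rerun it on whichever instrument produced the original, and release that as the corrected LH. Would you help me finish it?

Change the release rule first. On the DxI, these tubes at least double LH in about one in four such sera, and a few go up tenfold to fortyfold, while the Cobas reads the treated samples almost unchanged. If the blocker's mouse antibodies are reacting with the DxI's anti-mouse particle coating, that would explain the difference, but your procedure is the same whatever the cause.

1. Keep an untreated aliquot alongside the treated one, and send both to both benches.
2. Review the four results child by child, allowing for your usual Beckman–Roche offset. Pooled statistics can conceal huge individual disagreements.
3. Never label a blocked value corrected when it has climbed well above the other bench's readings.
4. Take a high DxI value that drops into agreement as support for successful blocking.
5. Refer persistent disagreement between untreated results to Beckman, requesting tests that include blockers for alkaline phosphatase label interference.

Replace your final instruction with: "Hold any LH that increases after blocking, and release it only if the other platform confirms it."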